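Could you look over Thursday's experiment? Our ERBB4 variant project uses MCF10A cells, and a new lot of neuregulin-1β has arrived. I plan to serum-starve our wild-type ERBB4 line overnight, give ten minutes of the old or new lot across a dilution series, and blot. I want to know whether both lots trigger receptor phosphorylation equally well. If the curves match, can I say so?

Yes, go ahead as planned. A match in this assay misleads when it is used to declare an ERBB4 variant not activating, because that difference may emerge only after days without EGF. You are comparing two ligand lots on the same wild-type receptor, and the immediate response is exactly what you want to measure.

Run both series together with an untreated control, and plot phospho/total ERBB4 against concentration, including doses below saturation. If the curves agree across independent repeats, report the lots as comparable for acute stimulation.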